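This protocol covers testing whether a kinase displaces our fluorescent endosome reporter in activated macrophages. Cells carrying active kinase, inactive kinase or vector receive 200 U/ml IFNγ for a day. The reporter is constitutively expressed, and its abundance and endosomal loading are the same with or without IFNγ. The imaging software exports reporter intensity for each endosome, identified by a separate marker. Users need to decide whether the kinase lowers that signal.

1. Keep the usual IFNγ dose. Strong stimulation can conceal inhibition when it drives up the supply or recruitment of the target. This reporter responds in neither way, so a cytokine titration is unnecessary.
2. Confirm comparable reporter expression across constructs, because unequal supply could mimic displacement.
3. Compare the exported intensities, background-subtracted and taken at one unsaturated exposure, because they register partial losses.
4. Report the difference with a confidence interval across independent experiments. If it lies tightly around zero, accept that the kinase does not appreciably displace the reporter.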